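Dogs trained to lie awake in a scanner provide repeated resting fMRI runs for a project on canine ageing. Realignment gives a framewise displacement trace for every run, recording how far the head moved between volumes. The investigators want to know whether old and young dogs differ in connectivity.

Suppose movements of size a occupy a fraction p of frames. Mean displacement is pa, but variance is p(1−p)a², so equal means permit different spikiness. Reordering frames preserves both while changing spectrum and autocorrelation. Artifacts depending on these properties can therefore survive adjustment for the mean.

So measure each trace's magnitude, skewness, frequency balance and Hurst persistence. Because these overlap, standardize their per-dog averages and take principal components. Compare ages on these, and covary them. Five is only a human-derived starting point: add components until permutation-tested partial least squares cannot predict residual connectivity from the features.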